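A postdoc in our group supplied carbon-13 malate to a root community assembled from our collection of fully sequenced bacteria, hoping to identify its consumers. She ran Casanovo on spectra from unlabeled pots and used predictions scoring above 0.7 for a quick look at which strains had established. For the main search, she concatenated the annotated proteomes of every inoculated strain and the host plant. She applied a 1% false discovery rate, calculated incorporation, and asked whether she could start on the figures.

The value 0.7 made me check where those predictions went. It would be too permissive if they had been written into the search database. In that situation, mistaken sequences sharing a true peptide's mass can score higher on its spectra, survive the decoy test and misdirect its label. The remedy is to restrict the entries, beginning with scores above 0.99, and search again, because pruning the final hits cannot restore what was displaced.

Here the predictions served only as a preview. She searched the annotated proteins of all the inoculated strains and the plant, regardless of what that preview showed. No candidate was constructed to fit her spectra. Raising the Casanovo threshold would leave the database unchanged, so repeated searches would return the same matches.

Her conventional target-decoy analysis is appropriate, and I told her to proceed. She should use peptides that distinguish the strains, confirm that the unlabeled pots show natural isotope abundance, and plot incorporation for each strain with its variation among replicates.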